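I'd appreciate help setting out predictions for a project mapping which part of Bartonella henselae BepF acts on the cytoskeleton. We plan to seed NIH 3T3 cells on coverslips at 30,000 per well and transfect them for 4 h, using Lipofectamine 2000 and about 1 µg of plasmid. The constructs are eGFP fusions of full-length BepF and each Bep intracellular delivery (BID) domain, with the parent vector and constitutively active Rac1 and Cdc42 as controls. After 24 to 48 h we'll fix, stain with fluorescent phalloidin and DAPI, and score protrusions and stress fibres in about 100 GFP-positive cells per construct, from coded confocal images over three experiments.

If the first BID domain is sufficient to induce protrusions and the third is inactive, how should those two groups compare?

The comparison depends on whether a change in actin can be attributed to the BID domain itself. NIH 3T3 cells change shape readily, and lipid transfection or heavy eGFP expression can cause retraction or thin extensions. However, the parent vector receives the same treatment, and the two BID constructs share both tag and procedure. To create a false difference, these effects would have to fall much more heavily on one fusion. That is unlikely among cells of similar GFP brightness, and a shared effect would simply raise the baseline.

Poor expression could also make the third domain appear inactive. Scoring GFP-positive cells largely addresses this, although fluorescence alone does not prove that the fusion is intact. This would matter for establishing inactivity independently, but does not alter the prediction under the stated assumption.

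The first BID domain should therefore give a clearly higher proportion of cells with actin-rich protrusions than the third, qualitatively resembling full-length BepF, though not necessarily matching its strength. Reduced stress fibres may accompany this, but do not follow from the premise alone. Cells expressing the third domain should resemble the parent-vector cells, with background protrusion levels and ordinary stress fibres. Active Cdc42 and Rac1 will provide references for filopodia and lamellipodia, respectively.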